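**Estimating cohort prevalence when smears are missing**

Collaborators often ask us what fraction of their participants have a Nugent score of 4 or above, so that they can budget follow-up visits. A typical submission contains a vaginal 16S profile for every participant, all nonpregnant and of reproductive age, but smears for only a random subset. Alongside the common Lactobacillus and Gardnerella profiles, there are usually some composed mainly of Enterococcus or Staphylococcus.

Vaginal communities dominated by Enterococcus or Staphylococcus most often score 0–3, despite having few Lactobacillus reads. Giving them all four points for absent lactobacilli would inflate the follow-up budget.

1. Match taxon names to VALENCIA's and assign each sample p to the centroid q with the highest θ = Σpq / (Σp² + Σq² − Σpq). Fixed centroids keep assignments comparable between cohorts.

2. Keep IV-C2 (Enterococcus) and IV-C4 (Staphylococcus) apart from other IV-C subtypes, because pooling hides their tendency to score low.

3. Calculate each subtype's fraction of blinded smears scoring at least 4, using one visit per woman. Paired readings are needed because read proportions do not determine cell counts.

4. Multiply each fraction by that subtype's number of participants, sum, and divide by the cohort size. This allows for the individual slides that score higher.

5. Where C2 or C4 smears are few, report a range and request more slides. Their low-score expectation rests on limited US evidence and supplies neither an exact probability nor an assurance of health.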